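We track people's pupils to find out whether different pictures affect them differently. Show someone a motion illusion and the pupil may briefly shrink, whereas an equally bright movie enlarges it. But ignore the first second or so, and you catch only the recovery, so both seem to cause dilation.

Now take natural killer cells in mixed blood cultures. After three days in low oxygen, they make less interferon than controls. After a week they make more, probably because the controls have divided and lost output. In both fields, the groups keep changing, and a late comparison misrepresents the early one.

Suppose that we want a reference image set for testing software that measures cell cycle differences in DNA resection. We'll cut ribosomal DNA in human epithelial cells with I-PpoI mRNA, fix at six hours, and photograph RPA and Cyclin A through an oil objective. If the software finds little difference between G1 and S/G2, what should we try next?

Notice that we have again set something going and looked only near the end, when the groups may no longer stand where they did. Our six-hour slide is the tail of the pupil trace, or the week-old culture. The G1 cells are our supposed negatives, and like those immune cell controls, they drift. We might reject sound software, or tune it to manufacture a difference. Nor can we just reanalyse an earlier window, as the pupil researcher can. We need new slides.

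You couldn't deduce the timing from those analogies, so here it is. For two hours after transfection, resection is mostly confined to S/G2. From about four hours it appears in G1, possibly because the enzyme keeps reopening repaired sites. So fix at 0, 1, 2, 4 and 6 hours, check with γH2AX that both groups are comparably cut, and set the threshold using inactive nuclease. Test the software on the one- and two-hour images, and label the later ones separately as G1 resection after prolonged cutting.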